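## An aryl CF₃ group can become COOH while crystals grow

When a trifluoromethylphenyl urea carboxylate salt crystallises from aqueous ethanol over many weeks, its aryl CF₃ group turns into a carboxylic acid. The crystal is a different compound, and the mother liquor contains the product with no parent anion detectable by mass spectrometry.

Aryl CF₃ is usually treated as inert, and awkward density around it as rotational disorder. Here, that habit would mean fitting split, restrained fluorines onto oxygen atoms and reporting the wrong molecule. Measurements on a converted solution would also be assigned to the wrong compound. Be alert whenever an aryl CF₃ compound has spent weeks in wet solvent, especially if the group's density looks flat.

The likely explanation is hydrolysis, possibly helped by the basic carboxylate and an NH group para to the CF₃. Alternatively, an impurity such as leftover hydroxide could drive the reaction.

## Check the mass before modelling disorder

Keep the mother liquor and compare it with a washed crystal and the original solid by high-resolution mass spectrometry, using negative electrospray. Look for a new ion **23.998 Da below the parent**, which marks the replacement of CF₃ by COOH. Let the crystal's result guide the model, since the liquor can differ from it.

## Modelling the acid and keeping the parent

If the crystal contains the product, the first thing to try is a carboxyl model. Omit the group's terminal atoms and compare the difference map with these standard geometries:

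- **Carboxyl** gives two peaks about 123° apart around a planar carbon. The bonds are about 1.21 and 1.31 Å for an acid, or 1.25 Å each for a carboxylate.
- **CF₃** gives three peaks about 106° apart at 1.33 Å, or a ring of density when disordered.

After assigning oxygens, recheck protonation and charge balance.

If you need crystals of the parent, first try faster growth from fresh material in dry solvent, then check whether the new crystals retain CF₃. Check the purity of solutions of the compound and its close analogues before using them.

## Which CF₃ compounds to suspect

Conversion is known for this one salt. Related sulfonate salts and the corresponding tert-butyl ester crystallise from aqueous ethanol with CF₃ intact, sometimes with ordinary disorder, though that does not establish their long-term stability in solution. Other aryl CF₃ compounds may convert, so check close analogues and any aged sample whose CF₃ fits poorly.

For such samples, establish the group's identity first, and model CF₃ disorder only once you know the crystal still contains CF₃.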